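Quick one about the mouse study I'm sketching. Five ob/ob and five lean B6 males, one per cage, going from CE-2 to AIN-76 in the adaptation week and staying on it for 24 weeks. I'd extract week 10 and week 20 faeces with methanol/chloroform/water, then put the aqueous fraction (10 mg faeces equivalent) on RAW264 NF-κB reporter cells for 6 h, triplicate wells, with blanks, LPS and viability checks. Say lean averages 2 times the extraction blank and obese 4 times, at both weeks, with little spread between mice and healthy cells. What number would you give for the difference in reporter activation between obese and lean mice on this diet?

The first thing I'd check is whether the change from CE-2 could still be shaping the faeces. Gut contents turn over within about a day, and most of the microbial response to a new diet takes days to a few weeks. To create your gap, a transient would have to affect the genotypes differently and remain the same size at weeks 10 and 20. That is very unlikely.

Next is what the extraction contributes besides faecal material. Residual methanol or chloroform could stress the cells, and endotoxin from water or tubes could activate them. Assuming you dry the fraction down as usual, your healthy cells argue against meaningful solvent toxicity, and the extraction blank captures contamination shared by the tubes. Neither gives a reason for obese samples to read consistently twice as high as lean ones.

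The solvents also select what reaches the cells. Most lipids leave in the chloroform and much of the protein stays at the interface, while some LPS and other bacterial products can accompany the small polar metabolites. RAW264 cells are sensitive to these, so they could account for much of the signal. That would still be real activation by the aqueous fraction, and it would only matter if you attributed the effect to a particular metabolite.

I'd report about twofold higher NF-κB reporter activation with obese than with lean extracts, at both weeks: 4 versus 2 times the extraction blank, per 10 mg faeces equivalent, with five mice per group. That is a difference of 2 blank units. If you quote only the increment above blank, it is 3 versus 1, or threefold, so label that version explicitly if you use it.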